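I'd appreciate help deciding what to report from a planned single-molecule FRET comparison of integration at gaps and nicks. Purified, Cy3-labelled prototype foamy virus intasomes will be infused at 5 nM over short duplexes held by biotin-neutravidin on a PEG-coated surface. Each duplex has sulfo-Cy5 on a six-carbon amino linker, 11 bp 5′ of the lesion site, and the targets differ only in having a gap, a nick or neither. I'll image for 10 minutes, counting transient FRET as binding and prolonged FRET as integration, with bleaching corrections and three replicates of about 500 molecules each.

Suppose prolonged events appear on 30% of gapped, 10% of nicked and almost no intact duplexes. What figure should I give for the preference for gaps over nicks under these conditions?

Let's start with what FRET senses: Cy3 staying within a few nanometres of Cy5. Covalent joining would hold it there, but so could a tightly bound intasome that hasn't reacted. To erase the preference, such stalled complexes would have to make up two thirds of the prolonged events on gaps and none on nicks. That is a lot to ask of an active intasome held at its target, assuming our buffer contains magnesium, and we already count brief encounters separately. A denaturing gel of the products could confirm the chemistry.

Could the dye be steering things? At 11 bp it is near the edge of the intasome's footprint, but it is water-soluble, flexibly tethered and identically placed on every target. If it trapped intasomes, or if they simply stuck to the surface nearby, we'd see prolonged events on intact DNA too, and we see almost none. Any obstruction should affect both lesions similarly, so it is unlikely to create a threefold difference.

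Finally, we use up targets as they react, which compresses the ratio of endpoints. Assuming first-order conversion, we compare −ln(0.70), or 0.357, with −ln(0.90), or 0.105. That gives a rate ratio of about 3.4, a small adjustment.

So we report about a threefold preference for gaps over nicks: 30% versus 10% of targets integrated, as scored by prolonged FRET, in 10 minutes at 5 nM intasome. With about 1,500 molecules per target, counting error alone gives a rough 95% interval of 2.5 to 3.6.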